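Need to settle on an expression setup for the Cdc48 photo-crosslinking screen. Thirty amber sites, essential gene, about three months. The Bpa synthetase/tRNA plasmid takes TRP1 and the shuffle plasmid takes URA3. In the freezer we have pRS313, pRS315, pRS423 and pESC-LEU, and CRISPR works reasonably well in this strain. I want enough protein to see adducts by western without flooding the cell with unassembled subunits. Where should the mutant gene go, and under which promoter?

I'd put it on pRS313 under the native CDC48 promoter, with about 600 bp upstream and 300 bp downstream, and shuffle out the wild type. Cdc48 is abundant, so even partial suppression should give a good western signal, and a centromeric plasmid keeps both excess protein and truncated fragments down. pRS315 would probably work too, but pRS313 lets you move the insert to pRS423 without changing media.

Add a C-terminal 3xHA or FLAG tag so that you only see full-length protein. The exception is if you care about cofactors that bind the extreme C-terminus, such as Ufd2 or Doa1. In that case, tag the N-terminus and expect truncation bands. Either way, confirm that the tagged wild type complements.

Spend the first three weeks piloting three sites, including one at a known interface, in both pRS313 and pRS423. Shuffle on 5-FOA with 1 mM Bpa, keeping selection for TRP1 and HIS3, and keep Bpa in all media afterwards. Growth should depend on Bpa. Compare protein levels with the tagged wild type, then irradiate intact cells at 365 nm for 15 to 30 minutes alongside a no-UV control. Use a 3 to 8% Tris-acetate gel, since Cdc48 is already 92 kDa and its adducts transfer slowly.

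If the centromeric versions grow poorly or give only a small fraction of wild-type protein, use pRS423 with the same promoter, since the extra copies offset weak suppression. Save the strains before shuffling, too. A site that can't support growth can often still be crosslinked in mixed hexamers with the wild type present, though you should interpret it more cautiously.

I'd keep pESC-LEU for mutants that prove toxic and need a short galactose pulse, because full induction risks the flooding you want to avoid. If you use it, first inactivate the leucine tRNA gene upstream of LEU2 by deleting its HpaI to SfoI segment, since that gene can sharply reduce Bpa incorporation. CRISPR is best saved for confirming your top two or three hits at the native locus, as thirty Bpa-dependent edits of an essential gene would eat much of your three months.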